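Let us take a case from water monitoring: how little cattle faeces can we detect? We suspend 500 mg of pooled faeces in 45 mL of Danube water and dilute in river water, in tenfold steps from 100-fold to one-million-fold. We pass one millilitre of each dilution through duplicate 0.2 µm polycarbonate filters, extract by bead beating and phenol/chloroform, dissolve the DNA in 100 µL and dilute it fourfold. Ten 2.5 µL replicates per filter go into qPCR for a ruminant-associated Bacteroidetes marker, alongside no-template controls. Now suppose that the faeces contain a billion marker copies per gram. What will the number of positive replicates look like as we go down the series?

The suspension contains about 11 mg of faeces, or 1.1 × 10^7 marker copies, per millilitre. Each reaction receives 2.5 µL of an effective 400 µL extract, which is 1/160 of a filter. With complete recovery, the five dilutions therefore supply about 690, 69, 6.9, 0.69 and 0.069 copies per reaction.

Marker already in the river could sustain positives at the dilute end. However, only one millilitre is filtered, so making most reactions positive would require over 160,000 copies per litre. That implies substantial ruminant pollution and is unlikely in ordinary main-channel water. Around 10,000 per litre would add less than one positive in ten. An unspiked river filter would check this and the extraction reagents.

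Extraction losses matter more predictably, since recovering roughly a third of the DNA would shift the transition by half a dilution step.

Poisson sampling thus predicts ten of ten positives at 100-, 1,000- and 10,000-fold, about five at 100,000-fold, and zero or one at a million-fold. With one-third recovery, the counts become roughly ten, ten, nine, two and zero. Reliable detection should end near the 10,000-fold dilution, about 1 µg of faeces per filter, with sporadic positives beyond it.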